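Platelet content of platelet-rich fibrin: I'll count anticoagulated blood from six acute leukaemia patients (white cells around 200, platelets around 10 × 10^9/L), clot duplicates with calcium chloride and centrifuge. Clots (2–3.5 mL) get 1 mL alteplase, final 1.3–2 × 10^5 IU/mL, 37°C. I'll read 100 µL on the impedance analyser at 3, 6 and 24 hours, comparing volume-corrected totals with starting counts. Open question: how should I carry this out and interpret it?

Your difficulty is that an impedance analyser recognises platelets by size, and these samples contain twenty white cells for every platelet. Intact or merely shrunken white cells will mostly remain too large to count, but leukaemic cells readily shed platelet-sized fragments, and clotting, centrifugation and hours at 37°C will encourage that. Just one fragment per twenty white cells would equal the entire starting platelet count. Even the starting count may include such fragments.

Fibrin debris could add more, although it should decline as digestion proceeds, while cell fragments accumulate. Meanwhile, real platelets may remain aggregated or disintegrate, and dilution leaves them near the analyser's lower limit. A rising count could therefore look like progressive platelet release, and even a plateau or plausible recovery could be misleading.

I expect the impedance totals to overstate platelet content, possibly exceeding 100% recovery, especially at 24 hours. Use citrated blood, and count both starting samples and digests by flow cytometry with CD41 or CD61, counting beads and CD45 to exclude leukocyte material. Check that the platelet marker survives digestion, and include unclotted blood incubated with alteplase to reveal fragment formation and platelet loss. Use the earliest time at which lysis is complete, multiply by the actual digest volume, and count the expelled serum and red cell fraction too. Report the result as recoverable platelets, since aggregates and destroyed platelets will be missed. If only impedance is available, these digests will not give you a defensible platelet content.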